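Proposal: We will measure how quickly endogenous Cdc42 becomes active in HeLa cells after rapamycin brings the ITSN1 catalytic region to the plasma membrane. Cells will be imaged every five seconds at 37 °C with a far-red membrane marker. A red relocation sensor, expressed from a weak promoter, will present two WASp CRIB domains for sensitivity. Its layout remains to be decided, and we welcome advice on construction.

Review: The open question of how to combine two binding domains could decide this aim. Avidity is not selective. It can strengthen a domain's slight affinity for its surroundings together with its affinity for the target, and so carry a sensor to its destination ahead of the stimulus.

The simplest layout, one CRIB straight after the other, is membrane-associated in unstimulated HeLa cells even with a weak promoter. Enhanced binding to phosphoinositides is a reasonable, unconfirmed explanation. Your time courses would start from a raised baseline, which might be reported as existing Cdc42 activity, and the rise would probably be smaller and its onset harder to time.

Please specify three constructs: a single-domain reference, a sandwich with the fluorescent protein separating two domains, and one domain fused to dimericTomato. The latter two retain two binding sites while partly preventing prelocalization. Image all three at rest alongside free fluorescent protein, and exclude any with a pronounced rim. Keeping expression low, follow the remainder for about five minutes after rapamycin and calculate background-corrected cytosolic depletion. Plan for roughly 15% from the reference, 20% from the sandwich and 30% from the dimer, and use your membrane marker to rule out changes of shape. I would name the dimer as the intended sensor, and commit to rechecking its resting distribution and response after any change of linker or tag.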